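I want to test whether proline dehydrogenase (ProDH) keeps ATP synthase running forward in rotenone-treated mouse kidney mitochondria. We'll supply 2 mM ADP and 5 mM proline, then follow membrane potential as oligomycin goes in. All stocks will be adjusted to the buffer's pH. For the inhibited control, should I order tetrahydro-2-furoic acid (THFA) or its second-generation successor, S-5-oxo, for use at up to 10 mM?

Adding so much acid would ordinarily raise concerns about pH, but your adjusted stocks take care of that. What matters more is that your control has to switch off an enzyme in one specific tissue. Being newer, or effective elsewhere, doesn't guarantee that. If a control leaves the enzyme running, the effect under study persists and appears to have some other source.

In your experiment, oligomycin could still hyperpolarize the supposedly inhibited mitochondria, and you would decide that proline supports ATP synthesis without ProDH. S-5-oxo invites that mistake. At 10 mM it curbs proline-driven respiration in mouse liver mitochondria, but kidney respiration continues virtually unaltered. Why is unknown, so this is simply something one has to know about the compound.

Order THFA, which is effective in both tissues, and don't count a failure of S-5-oxo as evidence against ProDH. Titrate it at 2, 5 and 10 mM, always against 5 mM proline, since the two compete. Add oligomycin last, reading hyperpolarization as forward operation and depolarization as reversal. If proline's benefit comes through ProDH, THFA should abolish it.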